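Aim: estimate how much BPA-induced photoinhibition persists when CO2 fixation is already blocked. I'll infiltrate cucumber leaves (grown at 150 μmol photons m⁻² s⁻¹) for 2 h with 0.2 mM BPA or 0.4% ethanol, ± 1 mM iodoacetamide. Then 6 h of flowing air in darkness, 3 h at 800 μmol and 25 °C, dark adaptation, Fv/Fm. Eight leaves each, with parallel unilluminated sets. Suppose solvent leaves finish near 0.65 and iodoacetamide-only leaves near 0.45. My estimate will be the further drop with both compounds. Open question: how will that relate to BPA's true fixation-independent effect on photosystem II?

The first consideration is whether iodoacetamide and strong light leave enough photosystem II for BPA to damage. Healthy leaves start at roughly 0.80, so solvent leaves lose about 0.15 and iodoacetamide leaves about 0.35. Severely photoinhibited leaves can fall to 0.2 or below, leaving at least 0.25 of usable range. Masking would become serious if iodoacetamide alone approached that floor, but 0.45 is well above it.

Some curvature is expected because fewer intact centres remain to be lost. Treating the decline as roughly first order gives net rates of 0.07 per hour with solvent and 0.19 per hour with iodoacetamide. An independent BPA contribution of another 0.07 per hour would bring the combination to about 0.365, a further drop of 0.085. The same contribution would lower solvent leaves by about 0.12. The effect is thus modestly compressed but remains clear against a likely leaf-to-leaf scatter of a few hundredths.

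An incomplete block could bias the estimate upward by leaving some fixation for BPA to inhibit. However, iodoacetamide irreversibly alkylates reactive Calvin-cycle thiols, millimolar treatment is ordinarily effective, and little enzyme should be replaced during six dark hours. The fall from 0.65 to 0.45 is consistent with a substantial block persisting into illumination. The unilluminated sets will reveal any injury that does not require light.

The further drop should therefore be a fair estimate of BPA's fixation-independent effect under these conditions. In absolute Fv/Fm units, it may be roughly 30% smaller than the same damage would appear in solvent leaves. An appreciable independent action should take the combination clearly below 0.45, while a result near 0.45 would support little such action.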